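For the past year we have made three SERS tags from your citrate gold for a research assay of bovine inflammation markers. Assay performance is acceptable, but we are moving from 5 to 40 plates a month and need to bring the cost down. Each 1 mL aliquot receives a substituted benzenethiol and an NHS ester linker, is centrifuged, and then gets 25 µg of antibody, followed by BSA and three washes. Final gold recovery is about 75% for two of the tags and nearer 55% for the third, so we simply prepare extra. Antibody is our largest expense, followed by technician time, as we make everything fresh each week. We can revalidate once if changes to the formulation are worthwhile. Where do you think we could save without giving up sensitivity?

Start with the antibody, since 25 µg per mL is usually several times what gold near OD 1 can bind. Compare 2.5, 5 and 10 µg with your current tags, judging blanks and low standards at matched optical density. I'd expect 5 to 10 µg to suffice.

Next, make monthly batches, refrigerated in buffer with 1% BSA and preservative, once you've checked them against fresh tags over six weeks. Try two washes too, as there will be less free antibody.

For the 55% tag, measure optical density after each step. Red supernatant calls for longer spins, while purple colour or a stubborn pellet suggests too much reporter or the wrong coupling pH. If it clumps before antibody addition, check the reporter: electron-donating para groups (methoxy, hydroxy, amino) can weaken the gold's stabilising charge. Test a spectrally distinct replacement with an electron-withdrawing group, such as cyano or nitro.

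Finally, try less tag per well, then revalidate everything together on three lots.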